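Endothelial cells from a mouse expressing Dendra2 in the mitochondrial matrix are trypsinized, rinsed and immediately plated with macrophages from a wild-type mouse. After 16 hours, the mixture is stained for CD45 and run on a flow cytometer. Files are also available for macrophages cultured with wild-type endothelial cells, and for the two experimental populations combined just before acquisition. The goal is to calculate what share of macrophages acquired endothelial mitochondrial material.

The calculation follows from listing the ways a macrophage event can become green. The cell may be autofluorescent, it may pass the laser with a donor cell or fragment attached, or it may contain donor mitochondrial material.

With MitoTracker-stained donors there would be another route, because dye seeps out after rinsing and labels the recipients' own organelles. That is why such donors spend about a day in dye-free medium before use. Here the fluorescence comes from Dendra2, a genetically encoded protein held in the matrix. There is no store of diffusible dye to clear, so immediate plating is fine and the ordinary analysis applies.

1. Select intact single cells by scatter and pulse shape, then select the CD45-positive macrophages. This removes free donors and most donor-macrophage pairs.
2. Place the green threshold at the upper edge of the macrophages cultured with wild-type endothelial cells. These have experienced the same co-culture, so they show how much signal autofluorescence supplies.
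3. Apply that threshold to the experimental sample. Let P be 100 times the number of green macrophages divided by the total number of macrophages, and let B be the same quantity in the wild-type control.
4. Calculate P minus B. When B is small, this approximates the percentage that gained donor fluorescence.
5. Apply the same gates to the sample combined just before acquisition. Those cells had almost no time for transfer, so any excess of positives points to sticking or coincident events and calls for tighter singlet gating across all samples.

Report the corrected percentage for each independent culture. Because cytometry does not show where the fluorescence sits, use confocal stacks of sorted macrophages to confirm that it is internal. The result measures acquisition of mitochondrial material, as intended, and does not say whether that material remains functional.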